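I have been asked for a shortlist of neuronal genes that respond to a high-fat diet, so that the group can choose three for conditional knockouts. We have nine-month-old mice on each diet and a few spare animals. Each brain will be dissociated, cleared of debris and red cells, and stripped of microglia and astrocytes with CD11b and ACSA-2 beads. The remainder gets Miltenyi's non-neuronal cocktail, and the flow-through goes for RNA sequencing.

A year of breeding depends on these genes being neuronal, yet the flow-through is simply whatever the magnet fails to hold. The cocktail can give at least 90% purity, but it can also let endothelial cells or oligodendrocytes through. If diet changes how many escape, their transcripts will look regulated, and we could knock out a vascular gene in neurons.

Laboratories get mixed results, so I will start with the spare mice. By RT-qPCR, I will compare Pecam1 and Cldn5 for endothelium, and Olig2 for oligodendrocytes, with Map2 and Tubb3. I will also run Aif1 and Gfap for other glia, and Kcnj8 and Rgs5 for pericytes.

My buffer will be ice-cold DPBS with calcium, magnesium and 0.5% BSA.

1. I pellet the ACSA-2-negative cells at 300 × g for 10 minutes at 4°C and resuspend them in 80 µL.
2. I add 20 µL of cocktail for 5 minutes at 2–8°C.
3. Without washing, I add 20 µL of anti-biotin MicroBeads, plus 10 µL of CD31 MicroBeads if the pilot showed endothelium, for 12 minutes at 2–8°C.
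4. I make the volume up to 500 µL, load a rinsed LS column in the magnet, and keep the flow-through and two 1 mL washes.

If Olig2 stays high, I will try anti-O4 depletion before the cocktail. Evidence for the CD31 addition is thin, so I will process a split suspension with and without it. Each cycle gained in Ct(Cldn5) − Ct(Map2) means about half the relative endothelial signal. Those beads do not target pericytes.

I also need cell counts and RNA measurements, since recovery could be a few tens of thousands of cells or many hundreds of thousands. If I have under roughly 100 ng, both diet groups get the same low-input library preparation, and I will warn everyone that the shortlist may miss rare transcripts.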